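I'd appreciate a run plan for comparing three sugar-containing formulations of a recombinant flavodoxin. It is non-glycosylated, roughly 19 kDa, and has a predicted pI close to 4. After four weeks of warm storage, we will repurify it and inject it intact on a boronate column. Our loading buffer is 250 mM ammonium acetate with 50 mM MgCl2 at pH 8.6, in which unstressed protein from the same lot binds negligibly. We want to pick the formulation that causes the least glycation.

Your present buffer is suitable, magnesium included.

The first thing I look at with a small, acidic protein is how the unstressed material behaves. There is at least one protein in this class whose barely glycated control binds heavily to boronate in 250 mM ammonium acetate, and MgCl2 also increases its bound peak. Reading that peak as glycation probably gives too high a figure, which is the reason for moving such a protein to 100 mM buffer without magnesium. Your unstressed flavodoxin already passes through under the customary conditions, so there is no excess control binding for a weaker buffer to remove.

Here is the plan.

1. Freeze aliquots of the starting lot without sugar, so that an unstressed control can accompany the stored samples.
2. Store the three formulations at the same protein concentration and temperature. At four weeks, repurify them identically and exchange them into loading buffer, leaving the free sugar behind.
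3. Equilibrate the column in 250 mM ammonium acetate with 50 mM MgCl2 at pH 8.6. Run a blank to see how the elution step affects the baseline.
4. Inject equal amounts of the control and each formulation in duplicate, allowing the unbound peak to clear each time.
5. Elute with 400 mM sorbitol in loading buffer. A wash with 100 mM acetic acid is a workable way to clean the column before re-equilibrating.
6. Divide the eluted area by the sum of the eluted and unbound areas, and multiply by 100. Tabulate this estimate of glycation beside the control value.

If you also want to know which species the eluted peak contains, collect it for intact mass spectrometry, where each attached hexose adds 162 Da.

Run all three formulations in your current buffer, and take forward the one whose bound percentage is repeatably lowest.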